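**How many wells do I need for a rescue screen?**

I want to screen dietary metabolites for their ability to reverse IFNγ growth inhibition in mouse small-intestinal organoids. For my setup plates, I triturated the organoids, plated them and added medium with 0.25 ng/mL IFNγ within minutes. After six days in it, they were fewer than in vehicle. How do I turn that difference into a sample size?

A power calculation on that difference could size your whole screen around toxicity to wounded fragments. Your hits might simply help cells survive trituration. IFNγ at 0.25 ng/mL cuts establishment right after breakage but spares fragments that have had 90 minutes to recover. Your vehicle wells never experience that combination, so they cannot subtract it out. Six days of exposure adds another problem, because stem cells can be depleted by five.

Repeat the setup first. Start all wells in cytokine-free medium, wait 24 hours and count what has established. Apply IFNγ or vehicle, refresh after two days and withdraw after four. Score number and area on day 6. Run immediately dosed IFNγ and vehicle wells alongside, also exposed for four days, since the evidence on timing is narrow and your line may differ.

If the deficit appears only with immediate dosing and delayed wells grow normally, there is no growth inhibition to rescue at this dose. If establishment holds but area falls, use that difference and its variability across independent cultures to calculate sample size.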